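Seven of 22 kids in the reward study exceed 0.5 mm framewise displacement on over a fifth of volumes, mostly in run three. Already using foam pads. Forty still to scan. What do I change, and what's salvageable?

Trouble concentrated in run three points to fatigue or discomfort, so get the task done earlier. Move it ahead of the structural, split the same trials into runs of about five minutes, and give a wiggle break before the last stretch. Add ten minutes of mock scanner practice with motion feedback, and put medical tape across the forehead to the coil so children can feel themselves move. Watch motion live, with FIRMM if available, and repeat bad runs.

Most of the seven are probably salvageable if you exclude by run. Censor volumes above 0.5 mm, model the six motion parameters and their derivatives, and drop runs losing over 20%. Keep children with two good runs and roughly 20 usable trials per key condition. If too few qualify, 0.9 mm is a common threshold for task data. Fix the rule before looking at reward effects, then check that results hold with age and mean displacement as covariates.

Plot displacement against task events first. A gradual rise fits fatigue, whereas spikes at wins or button presses call for practising still responses and can bias your contrast. With a subsecond TR, breathing can inflate displacement, so filter the motion traces and recount.

If the next ten children do no better, make run three optional and recruit about 20% extra.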